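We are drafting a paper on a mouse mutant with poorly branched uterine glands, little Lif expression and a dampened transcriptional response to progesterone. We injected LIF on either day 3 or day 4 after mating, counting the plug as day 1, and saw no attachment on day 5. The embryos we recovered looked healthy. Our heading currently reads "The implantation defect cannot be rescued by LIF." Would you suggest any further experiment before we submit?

Negative rescues like these can arise when sluggish progesterone signaling delays receptivity, so that both injections precede it. Test a later dose before keeping that heading.

Check whether mutant Ihh, Hdc, Fst and Ltf reach day 4 control levels by day 5, since a delay is documented in just one line. If they do, deliver 50 µg LIF intraperitoneally at 09:00 that day and score blue bands on day 6 against mutants given vehicle. More sites with LIF would mean that the uterus can respond once it is primed.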